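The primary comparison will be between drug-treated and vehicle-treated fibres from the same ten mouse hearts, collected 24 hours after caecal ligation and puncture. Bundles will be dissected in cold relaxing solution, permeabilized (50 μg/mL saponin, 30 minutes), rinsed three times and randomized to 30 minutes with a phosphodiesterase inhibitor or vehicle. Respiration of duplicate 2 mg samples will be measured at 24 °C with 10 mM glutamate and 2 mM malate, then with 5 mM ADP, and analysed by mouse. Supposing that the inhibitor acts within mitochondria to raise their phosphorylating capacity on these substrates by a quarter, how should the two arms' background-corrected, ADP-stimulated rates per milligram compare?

The electrode reports oxygen consumption, so the question is whether mitochondrial capacity sets that rate in your bundles. With the sarcolemma permeabilized, cytosolic metabolites rinsed away and substrates supplied directly, it largely should. The 5 mM ADP is well above the apparent Km of cardiac fibres, roughly a few hundred micromolar, so ADP supply and myofibrillar ATPase activity should have little influence. If the drug did nothing to the mitochondria, the paired rates should be about equal, since effects on contraction or receptor signalling have little route to this readout.

Something else could hide a real gain, however. Dissection or saponin might damage outer membranes and release cytochrome c, particularly in septic tissue. To erase the effect, that loss would have to be severe enough for cytochrome c to become the main limit on flux. Saponin at 50 μg/mL preferentially attacks the cholesterol-rich sarcolemma and generally spares mitochondria. You also randomize after preparation, so losing a similar fraction of working mitochondria in both arms lowers both rates while preserving their ratio. Adding about 10 μM cytochrome c at the end would check this, with a rise below roughly 10–15% being reassuring.

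Oxygen diffusion could also compress the difference if the bundle cores became hypoxic. That is unlikely to dominate in well-teased fibres at 24 °C, where demand is considerably lower than at body temperature, provided you take the ADP plateau while the chamber is still well oxygenated.

I would therefore expect the drug-treated fibres to respire about 25% faster per milligram with ADP, giving a within-mouse treated-to-vehicle ratio near 1.25. For illustration, a vehicle rate of 40 units would become about 50. You can read that as increased phosphorylating capacity on glutamate and malate in septic heart fibres treated ex vivo.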